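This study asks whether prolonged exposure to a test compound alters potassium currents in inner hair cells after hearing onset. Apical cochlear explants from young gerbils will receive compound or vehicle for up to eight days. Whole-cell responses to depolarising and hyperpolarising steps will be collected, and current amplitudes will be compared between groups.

Both groups will be cultured in 40 µM free calcium (roughly 2.2 mM HEDTA, verified for our medium), which increases resting transducer current and helps retain BK current. Ordinary medium keeps cells recordable for eight days, but BK disappears around day 5 and immature I_K1 returns, approaching 100 pA by day 8, so even controls would regress. We will measure BK near −25 mV, 0.7–1 ms after stepping from −84 mV, and I_K1 by hyperpolarising from −64 mV. Because these timings are thinly supported, comparisons will include both acute tissue and time-matched controls.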